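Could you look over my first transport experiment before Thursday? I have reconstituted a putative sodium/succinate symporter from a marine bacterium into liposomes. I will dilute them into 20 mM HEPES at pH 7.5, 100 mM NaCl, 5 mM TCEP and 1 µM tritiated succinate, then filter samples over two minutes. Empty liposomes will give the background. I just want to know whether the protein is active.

Comparing against empty liposomes is standard, but here it could make active protein look dead. TCEP has three carboxylates and outnumbers your succinate 5,000-fold. Despite its bulk, it can inhibit a dicarboxylate transporter, so your counts may sit near background.

Omit it, or use β-mercaptoethanol or at most 0.5 mM TCEP. Those limits rest on one transporter, so compare initial rates at 0, 0.5 and 5 mM TCEP and with 5 mM β-mercaptoethanol, matching final pH, sodium and potassium. Judge activity only in a buffer that preserves the reductant-free rate.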